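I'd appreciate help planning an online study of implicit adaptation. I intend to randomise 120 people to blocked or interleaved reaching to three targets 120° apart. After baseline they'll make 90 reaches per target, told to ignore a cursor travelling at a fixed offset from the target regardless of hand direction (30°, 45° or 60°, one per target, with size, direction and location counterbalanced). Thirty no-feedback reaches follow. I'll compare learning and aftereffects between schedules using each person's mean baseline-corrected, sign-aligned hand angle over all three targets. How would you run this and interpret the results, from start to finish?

An ignored, clamped cursor produces involuntary drift in the opposite direction, and 120° spacing keeps generalisation between targets small. Could pooling the offsets distort the comparison? The response is largely saturated across 30–60°, so they should drive similar adaptation. Both groups also receive all three, counterbalanced, so any remaining size effect enters both means equally. Pooling is sound.

Preregister your analysis windows and exclusions, standardise the display as far as possible, and record mouse or trackpad use. Collect baseline at every target, check that people understand the instruction, and counterbalance block order. Match trial timing between groups and cycle through the targets in the no-feedback phase, giving ten reaches each.

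Subtract each target's baseline and score movement away from the clamp as positive. Align learning curves by reach number at each target, then average across targets. Compare early learning, late learning and aftereffects using one value per person for each, with confidence intervals. Sixty per group gives about 80% power for a difference of half a standard deviation.

Expect both groups to drift gradually to roughly 10–25° and show aftereffects that decay. Greater hand angles during training indicate more accumulated adaptation, while greater aftereffects indicate more remaining at test, including the effect of time since each target was practised. A narrow interval around zero means schedule matters little.

Run it as designed, with the three-target mean as your primary outcome.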